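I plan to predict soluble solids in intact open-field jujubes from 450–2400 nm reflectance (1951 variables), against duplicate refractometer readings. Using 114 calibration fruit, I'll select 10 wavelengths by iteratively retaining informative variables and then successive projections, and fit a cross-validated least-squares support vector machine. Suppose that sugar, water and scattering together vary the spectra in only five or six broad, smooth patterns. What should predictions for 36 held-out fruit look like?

My first question is whether dropping from 1951 wavelengths to 10 throws away signal. It would if the spectra held more independent, sugar-relevant patterns than 10 measurements could capture, or if narrow features fell between the chosen bands. With only five or six broad, smooth patterns, though, neighbouring wavelengths are nearly redundant. Ten well-placed bands can span that variation, and successive projections specifically favours bands that do not duplicate one another.

I do lose some averaging of detector noise. That would matter if noise at individual bands rivalled the sugar signal, but the informative-variable step should reject noisy regions, and differences between the scanned tissue and the sampled juice probably contribute more error. Selecting bands on the 114 calibration fruit can also make cross-validation somewhat optimistic, but it leaves the held-out test fair.

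I therefore expect predictions for the 36 open-field fruit to follow the refractometer values along the one-to-one line, with little bias and perhaps slight compression at the extremes. Their error should be about the same as a full-spectrum model's, and similar to or modestly above the cross-validation error. I would go ahead with the 10 wavelengths.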